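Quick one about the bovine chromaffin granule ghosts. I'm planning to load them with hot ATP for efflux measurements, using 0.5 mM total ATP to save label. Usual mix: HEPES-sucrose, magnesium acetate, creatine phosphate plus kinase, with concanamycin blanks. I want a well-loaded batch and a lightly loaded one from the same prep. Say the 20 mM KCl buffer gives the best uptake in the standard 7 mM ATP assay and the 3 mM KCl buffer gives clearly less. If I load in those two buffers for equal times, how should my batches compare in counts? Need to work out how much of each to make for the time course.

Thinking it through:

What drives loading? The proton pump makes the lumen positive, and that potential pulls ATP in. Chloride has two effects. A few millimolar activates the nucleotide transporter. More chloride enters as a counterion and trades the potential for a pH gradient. Does that trade explain the best KCl concentration? I can't assume so, because chloride may also act directly on transport. Will the ATP run out? That is unlikely with regeneration. But your ranking comes from 7 mM ATP, and you are cutting that fourteenfold.

Does the optimum stay put? That can't be worked out from the mix, but the few measurements available for these ghosts indicate that it falls with ATP. It is roughly 10 to 20 mM chloride in an assay like your standard one, and about 5 mM at 1 mM ATP. Above the optimum, uptake drops even though most of the potential remains, so restoring voltage with nigericin won't rescue it. Why the peak moves is unsettled.

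So how should the batches compare? At 0.5 mM ATP, I expect them to swap places. The 3 mM KCl batch should be well loaded, and the 20 mM batch inhibited and lighter. I can't give a reliable ratio.

How much of each should you make? First load a small aliquot in each buffer at 0.5 mM ATP for the intended time, and subtract its own concanamycin blank. Then split the prep in inverse proportion to net counts per milligram. Plan on the larger share going into 20 mM KCl, so that its late efflux points remain countable.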